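The little pellet from a gentle spin of detergent-free worm homogenate contains membranes and their bound proteins. I've been reading that a mutation can send more of a protein into this supposed debris, so a blot of the cleared liquid shows depletion although the animal has just as much.

Migration assays have a similar weakness. Cells are counted on the far side of a porous filter, but some let go after crossing, and a treatment that weakens their grip can look inhibitory. In both cases, the condition being tested changes how much gets thrown out.

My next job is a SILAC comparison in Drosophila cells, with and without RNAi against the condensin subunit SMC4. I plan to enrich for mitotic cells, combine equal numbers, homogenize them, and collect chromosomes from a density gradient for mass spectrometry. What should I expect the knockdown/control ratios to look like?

I too will discard material after matching my inputs, and my treatment could influence what goes. The gradient is my clearing spin, and damaged chromosomes would be my fallen cells. If the knockdown chromosomes survive less well, all their proteins will read low, and I could mistake poor recovery for widespread failure to bind.

Condensin depletion costs about half the relative yield in chicken cells, probably through fragility. I can only suspect the same in flies. Lower pilot DNA yield per mitotic cell, with unchanged nucleosome spacing, would support it.

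Measuring uncleared lysate, as for the worms, wouldn't tell me what is on chromosomes, and histone normalization alone may fail. So unless pilot yields match, I'll isolate the populations separately, measure DNA with PicoGreen before adding SDS, and mix equal masses. Core histone ratios should then sit near one, and only after seeing that will I normalize to H4.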